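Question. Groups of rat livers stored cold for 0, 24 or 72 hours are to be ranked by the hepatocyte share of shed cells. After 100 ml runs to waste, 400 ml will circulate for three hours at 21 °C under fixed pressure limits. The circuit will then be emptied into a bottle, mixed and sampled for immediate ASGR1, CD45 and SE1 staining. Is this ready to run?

Model answer. Leukocytes or endothelial cells might be mistaken for hepatocytes, but CD45 and SE1 allow both to be excluded.

A single sample of a changing release also invites caution, because it can miss material that one group gives up late. In a first effluent, severely injured livers show about an eightfold lower hepatocyte share than moderately injured ones, possibly through lysis or delayed detachment.

That error depends on collection ending before the late cells appear. This bottle holds what has accumulated over all three hours, and at this temperature and these storage times, that fraction orders rat liver groups correctly.

The plan can run as written. Expect almost no hepatocytes from fresh livers, an intermediate share after 24 hours, and about half after 72.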